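Seeing the yeast promoter ADH2 work strongly on ethanol, you might conclude that ethanol is all it needs. But when cells in minimal medium exhaust their glucose and turn to their own ethanol, it is weak, possibly because they can no longer make much protein.

Rat fat sets a similar trap. In culture, the hormone angiotensin II turns down a fat-handling gene in visceral tissue collected at midday, yet seems inactive on tissue collected at lights-on, probably because a relay protein is scarce then. In both cases, you need to know what came before the test to predict its outcome.

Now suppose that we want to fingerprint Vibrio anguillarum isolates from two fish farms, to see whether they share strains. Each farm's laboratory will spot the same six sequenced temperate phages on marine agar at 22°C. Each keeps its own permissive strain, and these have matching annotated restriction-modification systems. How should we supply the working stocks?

Notice that the assay is fixed while the reagents' origins are left open. States acquired during growth can outlast it, so two laboratories may be using different tools under one name. What glucose was to the yeast, and collection time to the fat, the last host is to the phage, though the mechanisms differ. Identical isolates could get different fingerprints, and we would miss the connection between farms.

With these phages, the propagation host can change the spot-test range severalfold, perhaps through DNA methylation. Neither identical sequences, CsCl purification nor matching defence genes make stocks interchangeable. So first grow each plaque-purified phage on both strains, and compare the stocks on a reference panel at equal titre, in triplicate. Then fix one host for each phage, write it on the label, and send both laboratories aliquots of that stock.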